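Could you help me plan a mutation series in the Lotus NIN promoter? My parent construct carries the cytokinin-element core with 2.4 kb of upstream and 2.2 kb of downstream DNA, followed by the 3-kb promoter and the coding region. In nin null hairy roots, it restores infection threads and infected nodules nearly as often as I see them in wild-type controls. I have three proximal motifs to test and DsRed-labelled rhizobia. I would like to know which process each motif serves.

Your parent construct is suitable, so start the mutagenesis. Motif assignments can mislead when an enhancer has been cut so close to its core that it only just rescues. One further change can then abolish a process that a longer fragment would sustain. Your core and flanks add up to about 5 kb, and both processes are restored well, so you have no need for an enhancer length comparison.

1. Mutate each motif separately by substitution, preserving spacing, and verify each plasmid by sequencing.
2. Transform the null with the three variants, the parent and an empty vector in parallel. Include wild-type plants carrying the empty vector.
3. Inoculate them together and record the fraction of transgenic root systems with root hair infection threads.
4. Count all nodules, then those with internal DsRed signal, and section a sample. The difference reveals organogenesis without infection.
5. Repeat with an independent transformation and compare each variant with the parent.

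Report any lost process as requiring that motif in this assay. A claim of absolute necessity would need an edit at the endogenous site.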